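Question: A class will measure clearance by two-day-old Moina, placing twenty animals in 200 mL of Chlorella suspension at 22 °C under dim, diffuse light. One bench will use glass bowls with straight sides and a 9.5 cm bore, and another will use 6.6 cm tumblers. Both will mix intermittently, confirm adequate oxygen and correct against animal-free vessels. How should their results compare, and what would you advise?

Model answer: The benches match in the amount of water but differ in how it is arranged. A rate produced by freely moving animals depends on what they do, and their surroundings can change that even when their physiology and food are identical.

Here the depth-to-diameter ratio is about 0.3 in the bowls and 0.9 in the tumblers. Moina are known to rest roughly twice as long at the higher ratio, and their average speed falls by around two fifths. They probably encounter less food as a result. The tumbler bench should obtain lower clearance, which might be wrongly put down to rough handling or bad counting.

The difference is real, because relatively deeper water reduces grazing even when oxygen and animal-free algal densities are unaffected. It cannot be repaired by adjusting for speed, since clearance need not fall in proportion. For results that can be pooled, both benches should use one diameter and one water depth, such as 8.0 cm and 4.0 cm. If both shapes are kept, the class should run them side by side, with about six grazed vessels and six controls apiece, and report each rate with its ratio.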